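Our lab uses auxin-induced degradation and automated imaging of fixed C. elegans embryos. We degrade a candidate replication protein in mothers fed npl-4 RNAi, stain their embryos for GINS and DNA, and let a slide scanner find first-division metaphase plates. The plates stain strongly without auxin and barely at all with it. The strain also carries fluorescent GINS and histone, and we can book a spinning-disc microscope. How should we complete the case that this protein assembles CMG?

Move your observation to the end of meiosis II, and ask whether GINS sits on the maternal chromosomes while they remain condensed. Scanning more metaphases cannot settle the matter. Losing an activator can empty those plates just as losing an assembly factor does, however you remove the protein or detect GINS.

Book the spinning disc, drop the npl-4 feeding, and verify that auxin clears your protein before meiosis ends. Follow the pronucleus next to the polar body until its chromosomes decondense. A movie begun at pronuclear migration misses the window. Because unwinding drives decondensation, either defect should keep the chromosomes compact for longer.

For each embryo, time decondensation and divide chromosomal GINS intensity by nucleoplasmic intensity. Take your cutoffs from embryos without auxin, dnsn-1 RNAi embryos for failed assembly, and mcm-10 deletion embryos for slow activation.

Claim an assembly role if the delay comes without chromosomal GINS despite normal licensing and nuclear GINS. If GINS stays bound through the delay, check for CDC-45 and pursue an activation role.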